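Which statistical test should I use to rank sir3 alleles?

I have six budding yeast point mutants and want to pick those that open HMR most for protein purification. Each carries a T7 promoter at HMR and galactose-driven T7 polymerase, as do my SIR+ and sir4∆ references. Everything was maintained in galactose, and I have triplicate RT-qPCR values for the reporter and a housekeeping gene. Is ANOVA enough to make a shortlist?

Best answer: Collect new RNA before ranking. Given generations of exposure, T7 polymerase gets through even normal silencing. Your wild-type-to-null window can shrink from over a hundredfold to a fewfold, obscuring differences between alleles.

Restart from stocks that haven't seen galactose and grow them in raffinose. At OD600 0.7, bring galactose to 2%, freezing pellets at 0, 0.5, 1, 2, 4 and 8 hours. Choose one early time, probably two hours, with sir4∆ high and SIR+ still quiet. Calculate (reporter/housekeeping in sir4∆)/(reporter/housekeeping in each allele), and shortlist the smallest ratios.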